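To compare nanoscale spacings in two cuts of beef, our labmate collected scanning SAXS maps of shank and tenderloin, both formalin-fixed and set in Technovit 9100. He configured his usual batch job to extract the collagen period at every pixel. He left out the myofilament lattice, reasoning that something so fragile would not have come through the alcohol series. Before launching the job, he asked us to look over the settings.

He may be fitting the lost signal and discarding the surviving one. Fragility and damage from ethanol alone do not predict what remains after embedding. In this resin, collagen orders can disappear while the lattice's (1,0) and (1,1) reflections persist at around 1.4 times native q.

Because the evidence is slim, he should inspect summed profiles first. Across the fibres, he should fit two wide Gaussians plus background, starting at 0.25 and 0.43 nm⁻¹. Along the collagen, he should require visible orders of a 64–67 nm period before fitting, or his periods will describe noise.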